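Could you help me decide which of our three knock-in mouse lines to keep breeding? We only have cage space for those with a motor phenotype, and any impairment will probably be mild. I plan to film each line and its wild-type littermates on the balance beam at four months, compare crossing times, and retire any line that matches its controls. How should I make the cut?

Don't retire a line on times alone. In at least one mildly impaired line, mice that cannot walk the beam often crawl across at about walking speed. Poor coordination is the likely cause, though fear, motivation or build may contribute.

Test several diameters, including a very narrow one. Blind to genotype, label every trial a walk, crawl or failure, and record times and slips. Labs differ, with some finding crawlers slower too, so compare crawled and walked times within each line. Keep any line that clearly walks less often, slips more or crosses more slowly than its littermates.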